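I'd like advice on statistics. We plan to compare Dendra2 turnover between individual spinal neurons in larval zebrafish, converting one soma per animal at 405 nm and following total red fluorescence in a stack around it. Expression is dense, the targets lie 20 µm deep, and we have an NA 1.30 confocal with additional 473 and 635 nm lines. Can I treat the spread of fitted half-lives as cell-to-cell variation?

That analysis takes the unit you illuminate to be the unit you measure. Light does not stop at its focal plane, though, and in a uniformly sensitive sample it recruits whatever lies along its course. Your violet beam will label cells above and beneath the chosen soma, so each curve will blend several neurons. Averaging tends to hide differences, and you could conclude that turnover is more uniform than it is.

Make the starting label cellular by using primed conversion. You need no added beam-separating optics. Going by gels, expect a zone about 4 µm thick at your depth, probably because blue and red must coincide. Apply 473 nm at 2–4 µW and 635 nm at 1–2 mW together, within a 4–5 µm circle, at 2 µs per pixel. Check cell health in spare larvae, as physiological effects are not established. Then fit only neurons that are the sole red cell in side views, and let the label finish spreading into neurites, for 2–4 hours, before starting each curve.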